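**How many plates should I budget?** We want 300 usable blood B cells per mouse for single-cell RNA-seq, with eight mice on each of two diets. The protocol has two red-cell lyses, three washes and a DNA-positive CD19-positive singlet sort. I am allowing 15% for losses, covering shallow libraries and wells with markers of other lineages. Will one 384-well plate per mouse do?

**Best answer:** The usual objection is too few animals, but eight per diet is respectable replication.

Your allowance, though, assumes that nearly every event is a lone cell. Counters register anything that passes together as one, and assign it the whole signal. Candida yeast lacking a wall-cutting enzyme stay attached in broth, and a cytometer reads each cluster as one unusually bright cell.

Here the extra material probably comes from red cells, which have no nucleus for your gate to detect. Their globin would trip your lineage filter and take good B cells out with it. Despite that much lysis and washing, about 40% of otherwise passing wells can be positive. Dropping them could leave you near 200 cells per mouse.

One plate can suffice if you keep those wells. Average log-normalised Hba-a1, Hba-a2, Hbb-bs and Hbb-bt for each, and split the histogram into tiers at its valleys, keeping the continuous score if there are none. Retain clear B cells with adequate non-globin depth and fit tier as a covariate. Evidence for the frequency is thin, so measure usable yield this way on one plate before ordering the rest.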